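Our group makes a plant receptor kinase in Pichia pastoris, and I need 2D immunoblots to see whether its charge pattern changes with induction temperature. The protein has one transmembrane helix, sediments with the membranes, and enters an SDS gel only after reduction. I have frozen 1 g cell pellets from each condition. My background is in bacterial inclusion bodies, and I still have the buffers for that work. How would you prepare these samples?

An inclusion body protocol normally cleans the pellet with Triton X-100, and that step could cost you most of your kinase. Aggregates that sit in a membrane can grow when non-ionic detergent is added, probably because their exposed helices stick together. They may then need SDS or guanidine with reductant to dissolve.

Use detergent-free buffer for lysis and any rinse: 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF. Remove debris for 5 minutes at 800 × g, and harvest membranes for 45 minutes at 16,000 × g in the cold. Put each drained pellet straight into 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. Mix for one hour at room temperature, clarify for 45 minutes at 16,000 × g and 20°C, and bring the extract to 0.5% ampholytes.

I am extrapolating from a narrow base, so verify extraction at each induction temperature. Dissolve the leftover material by boiling in 4% SDS with DTT, and blot it beside an equal share of the extract before interpreting any charge shift.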